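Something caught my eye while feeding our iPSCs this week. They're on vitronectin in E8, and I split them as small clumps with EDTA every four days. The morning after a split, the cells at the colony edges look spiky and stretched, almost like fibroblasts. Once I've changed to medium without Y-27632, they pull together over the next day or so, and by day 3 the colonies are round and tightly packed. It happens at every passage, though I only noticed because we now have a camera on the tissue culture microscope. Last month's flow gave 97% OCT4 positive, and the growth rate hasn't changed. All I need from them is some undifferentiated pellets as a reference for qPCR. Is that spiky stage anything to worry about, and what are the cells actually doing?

The spiky stage is nothing to worry about. It's the normal response to Y-27632, which inhibits ROCK and relaxes the actin and myosin network that holds a colony taut. Edge cells have free vitronectin beside them, so they spread and send out protrusions. Once you remove the inhibitor, tension returns and the colony compacts. Differentiating cells wouldn't reverse like that at every passage, and your 97% OCT4 and steady growth support healthy cultures.

Go ahead with the pellets. Collect on day 3 or 4, when the colonies are compact, about 70 to 80% confluent and at least 48 hours clear of the inhibitor. Keep the time since feeding consistent, snap freeze and store at minus 80 °C. Pellets from three separate passages will show you how much your reference naturally varies.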